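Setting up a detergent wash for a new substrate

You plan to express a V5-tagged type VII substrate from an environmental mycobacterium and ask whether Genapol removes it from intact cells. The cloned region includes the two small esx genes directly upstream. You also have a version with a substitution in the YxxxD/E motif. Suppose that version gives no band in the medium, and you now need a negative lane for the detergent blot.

Problem: Absence from the medium does not predict an empty extract. For one ESX-5 substrate expressed in Mycobacterium marinum, motif mutation abolishes release but leaves the protein Genapol-extractable. Deleting its upstream esx pair clears both fractions while the cells retain protein. Treat release and extractability as separate for your substrate too.

Action: Make the pair deletion your negative control. Blot cells, supernatant and extract beside a dilution series of the intact sample. At matched cellular substrate levels, look for an extract band from the intact construct only, and on that result keep the deletion as your negative lane.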